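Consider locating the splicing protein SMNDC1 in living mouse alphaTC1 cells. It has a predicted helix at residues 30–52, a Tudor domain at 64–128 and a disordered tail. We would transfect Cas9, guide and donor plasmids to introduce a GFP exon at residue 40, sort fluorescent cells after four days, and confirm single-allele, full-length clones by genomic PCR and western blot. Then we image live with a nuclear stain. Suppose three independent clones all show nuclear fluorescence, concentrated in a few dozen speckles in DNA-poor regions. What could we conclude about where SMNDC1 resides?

If this experiment gave the wrong location, the likeliest cause would be the insertion site. PCR and western blotting establish a correctly placed, full-length fusion, but not normal folding, and all three clones share the same interruption of the predicted helix. The untagged allele could also conceal a loss of function.

Local disruption of that helix is quite plausible. To change the conclusion, however, it would have to redirect the protein. The Tudor domain, which recognizes dimethylated arginines on splicing proteins, begins 24 residues further on and folds independently, and the disordered tail also remains intact. GFP's termini lie on the same end of its barrel, which helps it to be tolerated internally. Failed targeting would most likely give diffuse or cytoplasmic fluorescence, while misfolding would tend to cause degradation or a few bright aggregates. A few dozen foci in DNA-poor regions, at expression driven by the native promoter, instead match the expected distribution of a splicing factor. An artefact producing that pattern is unlikely.

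Fluorescence from leftover donor or an off-target insertion is less plausible still. Plasmid is diluted during cloning, and three independent, verified clones would hardly share the same stray fusion.

The reasonable conclusion is that SMNDC1 is nuclear in living alphaTC1 cells and concentrates in interchromatin bodies that are very probably nuclear splicing speckles. Co-staining for SON or SRRM2 would confirm the compartment's identity. The images do not establish that the fusion retains full splicing activity, but the localization conclusion does not require that.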